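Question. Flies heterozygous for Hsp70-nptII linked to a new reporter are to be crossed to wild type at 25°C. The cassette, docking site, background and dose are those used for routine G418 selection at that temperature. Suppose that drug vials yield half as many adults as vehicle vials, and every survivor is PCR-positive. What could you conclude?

Model answer. Escapers are the obvious concern, but PCR excludes them.

Protection here rests on an inducible promoter left uninduced. That endangers carriers when resting output, probably through being too low, fails to cover the drug. It happens with Hsp70-hph, which needs 30 minutes at 37°C on days 1, 3, 5 and 7, and it can happen with blasticidin at some sites. Unfamiliar combinations therefore need dose and induction calibrated together.

This combination, however, is G418 at an established site and dose, where basal expression suffices. Half the progeny inherit the insertion, so a halved yield consisting entirely of carriers means that essentially all of them survived. Conclude that selection works, and continue collecting at 25°C without heat shock.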